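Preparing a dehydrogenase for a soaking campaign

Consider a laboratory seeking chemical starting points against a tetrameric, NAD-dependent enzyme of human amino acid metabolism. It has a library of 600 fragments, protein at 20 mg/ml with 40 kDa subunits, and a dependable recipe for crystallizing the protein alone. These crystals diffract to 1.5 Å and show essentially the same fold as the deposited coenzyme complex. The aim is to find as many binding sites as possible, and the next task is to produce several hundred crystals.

The most consequential choice is the state of the protein, and the default is to co-crystallize it with saturating cofactor. An empty enzyme appears to offer more sites, but a site is useful only if binding can be detected. PanDDA detects binding as a local departure from the average of many maps. Loops deprived of their cofactor may vary between crystals, burying true hits among false events. Resolution and overall fold give no assurance against this.

Begin by examining the cofactor site in both structures. Missing residues, weak density or raised B-factors in the apo model favor the holo form, as does an inconclusive comparison.

Next, add 5 mM NAD to the protein, a tenfold excess over subunits in this example. A wait of 15–30 minutes on ice is merely precautionary. Occupancy is approximately L/(L + Kd), with L the free cofactor concentration in the drop, so exceeding 95% requires L above 19 times Kd. Omit substrates and inhibitors to keep their pockets accessible.

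Test the crystals in a mock soak. Reasonable starting conditions are 10% DMSO for 24 hours, with 100 mM fragment in the real soaks. If cofactor density or loop order declines, include NAD in the soaking solution.

Before committing the library, process about 40 solvent-only crystals and several fragment soaks. Repeated events on the same loops reveal heterogeneity. Complete the ground-state model, and change the protein state if they remain. During the screen itself, examine extra density next to convincing ligands, which may represent a real induced conformation.

Little is surrendered, because ligands for a ubiquitous cofactor's pocket tend to be unselective. Apo screening remains appropriate when that pocket is the target or its pilot is clean, and clustering datasets by conformation may then help. This guidance rests on little direct evidence and promises no particular hit rate, which makes the pilot essential.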